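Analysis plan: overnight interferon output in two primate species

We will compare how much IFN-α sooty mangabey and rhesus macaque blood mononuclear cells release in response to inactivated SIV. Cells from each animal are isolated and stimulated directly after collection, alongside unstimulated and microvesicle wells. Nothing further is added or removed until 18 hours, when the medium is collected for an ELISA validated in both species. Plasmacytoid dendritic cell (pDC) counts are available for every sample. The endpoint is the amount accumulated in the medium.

We considered whether the shorter mangabey response calls for a change in timing. It does when IFN-α is stained inside cells. Induction is strong by two hours and subsides sooner in mangabeys, so adding brefeldin A late lets their cytokine escape before it can be trapped. Here, secretion is never blocked and the medium stays in the well throughout. Interferon released early therefore contributes to the sample we assay. Immediate processing also removes the concern about blood standing before stimulation.

The standard endpoint analysis will go ahead.

1. We will read concentrations from the standard curve, correct for dilution and average replicate wells.
2. We will check the unstimulated wells for background and subtract each animal's microvesicle value from its virus value.
3. We will compare species with the animal as the unit of analysis, reporting the difference and its confidence interval.
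4. As a secondary measure, we will multiply net concentration by culture volume and divide by the number of pDCs plated.

A lower value will be read as less IFN-α accumulated over 18 hours.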